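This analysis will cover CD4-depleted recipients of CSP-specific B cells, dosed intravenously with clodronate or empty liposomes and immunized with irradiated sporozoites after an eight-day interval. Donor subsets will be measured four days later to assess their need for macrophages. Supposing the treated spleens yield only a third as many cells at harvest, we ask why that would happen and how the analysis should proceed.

**Expectation.** This regimen can markedly lower total splenic lymphocytes and B cells, with a detectable additional drop confined to plasmablasts among donor subsets. Because laboratories report differing outcomes, we will verify and tabulate both totals by bead counting.

**Cause.** The reason for the smaller pool is unresolved. Cells might be lost irrespective of immunization, in which case raw counts would overstate the priming defect. Alternatively, recruitment after immunization might fail, in which case normalizing could obscure a true defect. We will assert neither mechanism.

**Controls.** Lower totals will trigger the addition of three or four unimmunized recipients per treatment, identically scheduled and given enough donor cells for reliable counting.

**Measures.** Each subset will be expressed per spleen, as a percentage of donor cells, and as 100 × subset count ÷ total B cells. Residual deficits will be attributed to clodronate treatment, which may act beyond macrophages.

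**Decision.** Absolute counts will be primary if B cell totals or unimmunized donor numbers are preserved. If totals fall and unimmunized donor frequencies match, the values per hundred B cells will be primary.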